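When checking whether an engineered PtdIns4P 5-kinase raises PtdIns(4,5)P2 in plants, it is natural to look for recruitment of a PH(PLC) biosensor to the plasma membrane. In Arabidopsis carrying the inducible human kinase construct UBQ::XVE::HsPIP5K, that readout misses the rise. After 48 hours on 0.5 µM estradiol, PH(PLC)-CITRINE stays cytosolic in roots. Yet radiolabeling of induced seedlings shows a massive shift from PtdInsP to PtdInsP2 that grows with dose and time. Shortlisting by sensor recruitment can therefore discard a line with a highly active kinase.

The cause isn't established. Endogenous proteins may outcompete the sensor for the lipid, or turnover may be too fast for it to register, although the extra lipid could also lie mostly outside the imaged membranes.

Verify induction by measuring the lipids directly, which detects the large shift that the sensor misses. For both induced and mock treatments, use three replicates of three six-day-old seedlings. Label each sample for about 20 hours with 10 µCi of ³²P-orthophosphate, separate the extracted lipids by thin-layer chromatography, and quantify PtdInsP and PtdInsP2 by phosphorimaging. Start with this assay in similar systems too. Whole-seedling extracts do not show where the product accumulates, so a claim about the root plasma membrane needs separate evidence, such as measurements on plasma membrane fractions from roots.

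For supporting evidence at the confocal, image the substrate. The PtdIns4P sensor PH(FAPP1)-CITRINE sits mainly at the plasma membrane in mock-treated roots and loses that localization under the same induction that leaves PH(PLC) cytosolic. Use this as a qualitative sign of kinase activity, rather than a way to rank lines.

PH(PLC) also shows no increase in the protophloem of the cvp2 cvl1 phosphatase mutant, though the lipid rise in those cells is less certain. Its failure is not absolute, since adding brefeldin A to HsPIP5K-induced roots reveals weak plasma membrane localization in epidermal cells. Don't assume that higher-affinity sensors, plant kinases, or other organs and species escape the problem.

Before relying on imaging in another setup, image the sensor and measure lipids in one batch at the same dose and time, preferably extracting from excised roots. Imaging is a reasonable prescreen if it tracks the lipids there and in a weaker line. Otherwise, choose lines by lipid measurement, and do not discard one because PH(PLC) stays cytosolic.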